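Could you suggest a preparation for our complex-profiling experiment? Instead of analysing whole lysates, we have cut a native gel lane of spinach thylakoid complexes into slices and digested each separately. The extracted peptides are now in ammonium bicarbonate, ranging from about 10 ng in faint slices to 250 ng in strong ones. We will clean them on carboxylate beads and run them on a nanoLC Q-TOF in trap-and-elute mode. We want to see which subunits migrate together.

Give every slice the same dose of mixed-length polyethylene glycol (PEG) before the beads go in. Unsupplemented bead clean-up, or SP2, loses peptides at these amounts. With a trap, 0.01–0.1% PEG can turn that loss into a net gain, particularly for hydrophobic peptides.

SDS would be a misleading alternative across your range. Your strongest slices could tolerate 5%, while your faintest would lose around three in four identifications at only 1%, making subunits seem absent.

Dissolve equal amounts of PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% overall. Combine 0.75 µL with 14.25 µL of each digest, then add 6 µL of beads (50 µg/µL) and 399 µL of acetonitrile. Follow binding with two acetonitrile washes and two elutions in 2% acetonitrile. Concentrate, acidify and inject from vials containing 0.001% PEG 20,000.

This is not established for gel extracts, so rehearse with clean digest at both ends of your range. Run triplicates with no PEG, 0.01% and 0.1% beside unprocessed material, and prefer 0.01% if it works equally well.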